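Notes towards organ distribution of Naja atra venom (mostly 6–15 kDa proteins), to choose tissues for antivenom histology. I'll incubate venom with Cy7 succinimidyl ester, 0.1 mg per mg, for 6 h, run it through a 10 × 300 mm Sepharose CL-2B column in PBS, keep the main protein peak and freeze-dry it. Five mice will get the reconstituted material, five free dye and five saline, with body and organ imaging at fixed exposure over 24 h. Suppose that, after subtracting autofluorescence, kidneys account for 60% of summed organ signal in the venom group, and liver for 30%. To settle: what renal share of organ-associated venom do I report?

I can't report a renal share of venom from this preparation. The 60% is the kidneys' share of Cy7 fluorescence from an unknown mixture of labelled protein and free dye.

The cause is the column. Sepharose CL-2B fractionates proteins from roughly 70 kDa to tens of millions of daltons. Both 6–15 kDa proteins and dye of under about 1 kDa enter essentially all its pores, so they will emerge together near the total column volume, about 24 ml. Keeping the main protein peak keeps the unconjugated dye too, and freeze-drying won't remove it.

Could the leftover amount be negligible? I am adding roughly one to two dye molecules per protein, and hydrolysis of the ester competes with coupling, so tens of percent of the dye could easily remain unattached. Free dye also goes to the very organs in question: sulfonated Cy7 is cleared largely through the kidneys, while more hydrophobic forms favour the liver. The true renal share could therefore lie on either side of 60%.

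The free-dye group shows where dye goes, but I can't subtract its signal without knowing how much free dye the venom group received. Saline corrects only for autofluorescence.

Before using any mice, I'll change the clean-up to Sephadex G-25, which separates proteins of this size from small dye molecules. I'll then check the product by SDS-PAGE, scanning for fluorescence before fixation and keeping the dye front on the gel, to confirm that nearly all the signal runs with protein. Results from that material can be reported as the share of summed organ fluorescence at each time point.

Kidney stays on the histology list, since proteins this small are readily filtered, but ranking it against liver must wait for imaging with the clean conjugate.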